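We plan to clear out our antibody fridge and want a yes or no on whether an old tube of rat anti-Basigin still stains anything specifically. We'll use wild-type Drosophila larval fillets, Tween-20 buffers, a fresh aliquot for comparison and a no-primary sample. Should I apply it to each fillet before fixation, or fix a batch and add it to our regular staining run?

People will warn that background from the secondary could pass for activity, but your no-primary sample covers that. The subtler issue is judging binding after a chemical treatment, since an obscured site can make a working probe look useless. Fixing first does erase epidermal Basigin staining, possibly by masking, while neurons and neuromuscular junctions remain bright. Anyone studying the epidermis therefore needs 15 minutes of primary on live tissue.

Your epidermis will be blank too, but to change your answer, fixation would have to eliminate every specific signal. You are asking about the tube, and any correctly stained structure shows that it retains activity.

Use the regular run. Fix the batch, stain with old and fresh aliquots at the same dilution, and stay with Tween-20 rather than Triton X-100. If the old stock labels neurons and junctions above background, your answer is yes.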